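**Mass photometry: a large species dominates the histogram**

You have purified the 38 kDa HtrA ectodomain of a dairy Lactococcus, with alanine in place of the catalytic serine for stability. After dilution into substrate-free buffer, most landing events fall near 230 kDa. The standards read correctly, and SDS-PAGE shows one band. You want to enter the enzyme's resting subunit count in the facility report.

**Possible cause.** The reading fits six subunits, but the alanine substitution can itself assemble an otherwise monomeric HtrA. Any instrument will faithfully report that assembly. Evidence for this effect is narrow, so test your own enzyme.

**Remedy.**

1. Restore the serine, leaving the tag and boundaries alone. Purify both versions natively and keep all peaks. Active ectodomains can survive purification.
2. Check that the wild type is full length on a gel and digests β-casein (10 µM each, 37°C).
3. Measure both without substrate, matching concentration and time since dilution, because assemblies may dissociate slowly.
4. Divide measured mass by sequence mass. A 38 kDa monomer lies near the photometer's detection limit and may be undercounted, so also run size exclusion with light scattering at 10, 50 and 200 µM.
5. Enter the wild-type value, even if it is one. Label any species unique to the variant as mutant-associated.

**What will not fix it.** Refolding can remove trapped peptides, but the substitution remains. If you cannot obtain intact wild type, mark the entry provisional.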